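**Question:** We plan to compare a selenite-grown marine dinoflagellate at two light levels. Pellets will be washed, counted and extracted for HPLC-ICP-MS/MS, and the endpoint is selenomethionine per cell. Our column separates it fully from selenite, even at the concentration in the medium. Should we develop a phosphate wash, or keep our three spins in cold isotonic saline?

**Best answer:** Extracting whole pellets lumps together what cells contain and what they carry on their surfaces, so ask whether the passengers can enter your result. Saline may well leave selenite on these cells. That would inflate intracellular selenite and total selenium, and lower any organic percentage calculated from them.

Each of those errors requires selenite to appear somewhere in the calculation. Your numerator is a separately resolved selenomethionine peak, and your denominator is a cell count. Extra selenite enlarges a peak you aren't using. Even if one light level produces stickier cells, the comparison stands.

Keep your three saline spins. Treat both sets of cultures alike, freeze the pellets promptly, and report selenomethionine per cell as planned.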